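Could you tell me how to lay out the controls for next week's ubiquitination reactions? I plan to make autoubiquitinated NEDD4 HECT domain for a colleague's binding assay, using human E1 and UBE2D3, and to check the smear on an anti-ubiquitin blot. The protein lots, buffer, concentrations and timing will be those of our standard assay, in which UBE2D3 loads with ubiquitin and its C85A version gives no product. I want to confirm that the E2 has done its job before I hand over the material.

Ordinary dropout lanes are all you need.

They fall short when someone is claiming transfer by a new E2. A truncated HECT ligase can make a smear with an E2 variant that cannot carry ubiquitin, even though the no-E2 lane is clean. The evidence is thin and concerns human HUWE1 with Leishmania proteins, but omitting any E2 removes its binding surface and contaminants along with its chemistry. A new E2 must therefore be shown to form a thioester and to need its catalytic cysteine for product formation.

Your UBE2D3 already meets both requirements, since Cys85 is its catalytic residue and you are keeping the same lots and conditions. Set up the run as follows.

1. Thaw the proteins on ice and prepare your usual buffer, including magnesium.
2. Assemble the complete reaction at your standard concentrations, holding back the ATP.
3. Prepare four small controls, one each without E1, E2, ligase or ATP. Replace the missing volume with the matching storage buffer.
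4. Start every tube except the no-ATP control by adding ATP, and incubate for your usual time at your usual temperature.
5. Remove an equal sample from each tube and heat it in reducing SDS sample buffer. Keep the bulk of the complete reaction out of SDS, because your colleague needs folded protein.
6. Run the samples on one gel and blot for ubiquitin, keeping the top of the gel where large conjugates collect. Probe for NEDD4 as well to confirm that the ligase itself has shifted.

If the complete reaction gives its usual smear and the four controls do not, accept the run and hand over the material. You do not need to repeat the mutant.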